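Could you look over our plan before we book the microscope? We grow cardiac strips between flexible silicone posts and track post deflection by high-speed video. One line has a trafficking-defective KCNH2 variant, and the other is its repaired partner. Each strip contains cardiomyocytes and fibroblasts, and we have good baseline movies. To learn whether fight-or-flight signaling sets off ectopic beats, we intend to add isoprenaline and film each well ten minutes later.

Your gene also acts in sympathetic neurons, and your strips contain none. A KCNH2 variant can make those cells overactive, so stimulating them may provoke ectopy even when isoprenaline makes beating more even. Add mutant nerves and film during stimulation.

Start about twelve weeks ahead. For each organoid, suspend 250,000 iPSCs in 50 µL collagen at 1 mg/mL, and feed with Neurobasal-A, B27, N2 and ascorbate. Days 0–5 require 10 µM SB431542, 100 nM LDN193189, 3 µM CHIR99021 and 10 µM DAPT. From day 3, supply 100 nM retinoic acid until day 10 and 10 ng/mL BMP4 until day 15. From day 10, supply 10 ng/mL FGF2 until day 15 and 5 ng/mL TGFβ1 until day 28. Use 2.5 µM DAPT on days 15–28, then verify PHOX2B, TH and DBH.

On day 40, seat organoids against four-week strips of 80% cardiomyocytes and 20% fibroblasts. Maintain them for six weeks in 1:1 neural and cardiac media. Build fully repaired strips, fully mutant strips, and repaired strips with mutant neurons to isolate the neuronal effect.

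Titrate calcium to half-maximal contraction and film a baseline. Add 100 nM atropine against cholinergic input, then 30 µM nicotine with the camera running. Calculate interbeat-interval standard deviation for the first 30 seconds, comparing with baseline and across genotypes. Waiting ten minutes could miss everything. Distinguish extra twitches from steady speeding.

In separate runs, test 1 µM isoprenaline, 1 µM propranolol before nicotine, and nicotine rechallenge with and without 50 µM mexiletine. Propranolol resistance does not clear the neurons, and this supraclinical mexiletine dose acts on muscle and nerve alike.

Support for this approach is narrow and comes from rings, so confirm that control strips show propranolol-reversible acceleration. Make extras, report nonresponders, challenge nerve-free mutant strips with nicotine, and obtain voltage recordings before claiming afterdepolarizations.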